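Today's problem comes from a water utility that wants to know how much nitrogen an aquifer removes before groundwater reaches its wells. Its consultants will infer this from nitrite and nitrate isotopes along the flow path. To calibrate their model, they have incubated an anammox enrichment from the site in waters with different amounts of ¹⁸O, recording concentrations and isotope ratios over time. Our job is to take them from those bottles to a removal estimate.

These curves arise from three processes running together. Cells reduce some nitrite, they oxidise some to nitrate, and meanwhile nitrite trades oxygen with water. When that trade is fast, a small flaw in describing it becomes large in labelled water, and the fitted isotope effects can shift to cover it. The utility's estimate inherits the shift.

To expose this, we want roughly four waters, say unlabelled, +25, +55 and +110‰, with three bottles apiece and each biomass batch distributed throughout. If the middle levels are missing, we run them, because they tell a trend from noise.

In our isotope mass balances, exchange moves nitrite δ¹⁸O at k(δwater + εeq − δnitrite). We set εeq to the abiotic equilibrium value for our temperature, around 12‰ at 30°C. The rate k is the measured abiotic rate plus a biological part that we fit. Fresh nitrate comes out near ⅔δnitrite + ⅓δwater − E. Counting normal effects as positive, E is two-thirds of the oxidation effect plus one-third of the water incorporation effect.

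Now comes the part to remember. We fit the bottles one by one and plot each parameter, E included, against its water's δ¹⁸O. Nature's isotope effects are the same in every water, so a slope warns us about our model. Pool straight away and you will never see it. We pool only when there is no trend.

Suppose there is one. We hold k at one common value, refit, and repeat with other values. Drift that remains becomes stated model uncertainty, and its cause stays open. We also let effects take either sign and compare posteriors with priors, so that we don't report our assumptions as findings.

For the aquifer, we favour near-natural estimates, although their accuracy is unproven. The heaviest waters mainly tell us about exchange, whose rate we must reconsider for groundwater cell densities. Then we calculate removal over the entire span of fitted effects and give the utility that range.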